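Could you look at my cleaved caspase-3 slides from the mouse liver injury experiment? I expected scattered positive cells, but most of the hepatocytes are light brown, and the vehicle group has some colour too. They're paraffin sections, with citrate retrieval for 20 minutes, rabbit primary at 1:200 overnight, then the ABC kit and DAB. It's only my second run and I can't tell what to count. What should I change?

Most of that light brown is probably background, so I wouldn't count this run. True positives are usually strongly stained, often shrunken cells with condensed or fragmented nuclei, and should be rare in vehicle liver.

There are three likely causes, in this order:

- Endogenous biotin is abundant in liver, and heat retrieval exposes it to the ABC reagent. Switch to an anti-rabbit HRP polymer, or block with avidin and then biotin for 15 minutes each before the primary.
- The primary may be too concentrated. Try 1:200, 1:500 and 1:1000 overnight at 4°C, after an hour in 5% serum from the secondary's host species.
- Endogenous peroxidase may be surviving, especially if red cells are brown. Quench with fresh 3% hydrogen peroxide for 10 minutes.

To tell them apart, take two spare sections through retrieval and your usual blocking. Give one ABC and DAB only, and the other DAB only. Colour with DAB alone means peroxidase, while colour that needs ABC means biotin. Add a third with everything except the primary: if only that one stains, blame the secondary, and if all three are clean, titrate the primary.

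Include a positive control such as mouse thymus, which normally has scattered apoptotic cells. Watch it develop under the microscope, stop when those cells are crisp against a clear background, and use that DAB time for every slide. Keep the sections wet throughout and the haematoxylin light.

Once the background is gone, count clearly stained hepatocytes in about ten systematically sampled fields with the 20× objective, blind to group. Report one value per mouse, as a percentage of hepatocytes or cells per mm². Score necrotic areas separately, since they pick up reagents nonspecifically.

If the thymus works but the injured livers show few positives, that may be real. Some models, particularly paracetamol overdose, cause mainly necrosis, and necrotic area on H&E plus serum ALT would then be better readouts.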